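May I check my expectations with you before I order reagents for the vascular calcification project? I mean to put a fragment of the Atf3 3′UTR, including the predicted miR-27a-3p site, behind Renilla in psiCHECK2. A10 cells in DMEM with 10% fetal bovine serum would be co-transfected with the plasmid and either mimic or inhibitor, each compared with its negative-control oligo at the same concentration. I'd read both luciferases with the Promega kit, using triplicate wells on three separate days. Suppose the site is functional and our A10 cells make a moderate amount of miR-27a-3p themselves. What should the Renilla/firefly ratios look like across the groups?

In psiCHECK2, Renilla carries the test UTR, while firefly is expressed separately from the same plasmid and corrects for delivery. More miR-27a-3p activity should therefore lower Renilla/firefly, and less should raise it.

One concern is that endogenous miRNA might already repress the site fully, leaving the mimic nothing to do. Moderate expression makes that unlikely, since a transfected mimic usually raises the level substantially. Conversely, abundant reporter transcript could dilute endogenous repression, and miR-27b-3p, which shares the seed, could maintain some repression if it escapes the inhibitor. These effects would probably shrink the inhibitor response without reversing it, and a modest plasmid dose helps preserve it.

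The expected order is mimic lowest, the two negative controls intermediate, and inhibitor highest. With each matched control set to 1, rough expectations are 0.4 to 0.7 for the mimic and 1.1 to 1.5 for the inhibitor. The inhibitor's effect will usually be smaller because it can only relieve repression already present. The two controls should be broadly similar, although their different chemistries justify separate normalisation. The plan is sound, and a seed-mutant reporter, which should lose both responses, is worth adding to the order to demonstrate action through that particular site.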